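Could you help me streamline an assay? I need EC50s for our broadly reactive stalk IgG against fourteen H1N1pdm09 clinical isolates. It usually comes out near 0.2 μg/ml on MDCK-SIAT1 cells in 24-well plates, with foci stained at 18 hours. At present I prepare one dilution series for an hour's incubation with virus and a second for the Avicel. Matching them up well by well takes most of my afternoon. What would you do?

Keep the Avicel series. Antibody there can stop infected cells from growing into countable foci, whereas relying on the first series alone could make your IgG look about ten times weaker.

1. Validate first, since the shortcut is not proven for stalk antibodies generally. On a couple of isolates, run continuous, overlay-only and washout treatments side by side in triplicate, extending washout to 20 μg/ml.
2. Divide each EC50 by the continuous one. Proceed if overlay-only gives about one, within replicate error. A high washout ratio confirms that the antibody must stay during replication.
3. For the panel, adsorb enough virus for 30 to 60 foci per well for one hour at 37°C.
4. Replace it with 0.5% Avicel containing IgG at final concentrations of 10 to about 0.005 μg/ml, in eight threefold dilutions.
5. Stain for nucleoprotein at 18 hours, using a preset minimum of five cells per focus.
6. Fit 100 × (1 − treated foci / untreated foci) against log concentration, and report the timing and cutoff with each EC50.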